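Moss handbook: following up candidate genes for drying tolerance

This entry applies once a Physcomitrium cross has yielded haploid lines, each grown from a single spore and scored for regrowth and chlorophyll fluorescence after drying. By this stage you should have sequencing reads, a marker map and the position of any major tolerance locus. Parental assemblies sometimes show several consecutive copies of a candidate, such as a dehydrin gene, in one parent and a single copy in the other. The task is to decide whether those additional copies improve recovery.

The usual approach is to read the linkage score at the nearest marker, which assumes that each line received its parent's number of copies. Tandem arrays can contract or expand with no change to nearby markers, so a real effect may leave no peak. Evidence on how commonly this occurs, and whether in meiosis or culture, is limited. Check each cross.

1. **Obtain a count for every scored line.** Take the ratio of mean deduplicated coverage across the repeat unit to coverage of single-copy flanks. Use the assayed tissue where possible, because another subculture may differ. Everything below depends on these counts.

2. **Compare counts with ancestry.** Plot them by haplotype and calculate f = (gap between offspring class means)/(gap between parents). Given a linear response, marker mapping requires about 1/f² times the usual population. Inspect subclones and parental reads spanning the array, since coverage averages over mixtures. If all lines match their parental counts, the standard scan adequately tests the average effect.

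3. **List counts by major-locus allele.** Score all available combinations, because missing ones restrict what you can conclude.

4. **Test dosage in each background.** Fit recovery = a + b × copies + c × allele + d × copies × allele, and record both slopes with confidence intervals. Pooling can bury an effect confined to one background. Model regrowth and fluorescence separately, as that background may differ between them, and refit with count categories to reveal saturation.

5. **Retest within the amplified parent's haplotype.** These lines share neighboring variants, which helps isolate the contribution of dosage.

6. **Confirm in otherwise identical clones.** Work in the responsive background, verify counts during the assay, and always include a single-copy clone, because higher counts may all behave alike.

Record dosage as negligible only when these tests exclude a meaningful benefit. If counts are unavailable, record a flat scan as no detected haplotype effect.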